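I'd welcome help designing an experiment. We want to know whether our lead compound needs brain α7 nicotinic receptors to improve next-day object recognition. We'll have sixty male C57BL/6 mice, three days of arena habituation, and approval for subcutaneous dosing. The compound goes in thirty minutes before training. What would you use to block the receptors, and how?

Start from the fact that your target is walled off from where the dose goes. An agent can be excellent on exposed material and do little to the same material enclosed. Columns that strip DNA from RNA samples can miss bacterial DNA in sputum, probably because it's still packaged in intact cells.

Your receptors are similarly sheltered by the blood–brain barrier, so a potent blocker could leave the memory benefit untouched and mislead you into discarding α7. The standard antagonist, methyllycaconitine, may occupy only about a sixth of them at 10 mg/kg, too few for a negative to be conclusive. It succeeds in some labs, so check occupancy in your hands and choose on that basis.

I'd try NS-6740 at 10 mg/kg, which can occupy about 98%. Confirm that by forebrain radioligand binding in four treated mice against vehicle controls, matching route and timing. Then give it forty minutes before training, ahead of a low, reliably effective dose of your lead. Make sure that it blocks a known α7 agonist and by itself affects neither memory nor exploration.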